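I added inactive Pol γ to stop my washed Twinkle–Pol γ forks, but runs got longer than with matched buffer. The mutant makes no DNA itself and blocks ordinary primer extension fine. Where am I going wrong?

Probably only in expecting the mutant to act purely as a competitor. It can block primer extension by occupying free primers, but at a fork, the helicase may hold active Pol γ in place, or it may rebind locally before the mutant gets a turn. Replacement after it leaves cannot shorten a washed run, which would have ended anyway.

That leaves the longer runs. The mutant may bind and stabilise Twinkle without displacing the working enzyme, though this needs testing for your proteins. If you added holoenzyme, an equally good suspect is its Pol γB, which could replace accessory subunit lost during washing. The mutant could also be binding the displaced strand, or eliminating weak forks, raising the average without lengthening any run.

Compare buffer, Pol γB alone, mutant Pol γA alone, mutant holoenzyme and wild type at matched concentrations, counting long products per input template. If Pol γB reproduces the effect, include it in every condition. Otherwise, equal gains with mutant and wild type suggest stabilisation, especially if the mutant also lengthens unwinding by Twinkle alone. Repeat with mtSSB, which should mask simple strand coating. If short runs vanish without long ones increasing, it is selection. Also add premixed mutant and wild type during assembly. Inhibition there, but not after washing, would support a protected resident polymerase.

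To simply stop the forks, use EDTA at twice the magnesium concentration. To keep Twinkle active, try about 100 µM ddCTP with low dCTP, since Pol γ incorporates it readily. Do follow up the stimulation if it survives these controls, as it could reveal a noncatalytic role.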